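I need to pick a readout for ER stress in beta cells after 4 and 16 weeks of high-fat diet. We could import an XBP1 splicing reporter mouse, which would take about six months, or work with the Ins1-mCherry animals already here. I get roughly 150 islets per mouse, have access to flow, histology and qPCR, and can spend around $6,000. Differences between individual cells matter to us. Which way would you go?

I'd use the Ins1-mCherry mice, with histology for differences between cells and qPCR on sorted beta cells for confirmation. You could finish both time points before the reporter arrived, and it would cover only the IRE1 branch.

Plan on about six mice per diet per time point, with age-matched chow controls. Tie off and fix the splenic tail before perfusing the rest for islets, or use separate histology mice if a pilot shows that costs too many cells. Stain for insulin, BiP and a nuclear marker such as ATF4, and measure several hundred cells across at least 20 islets per mouse in QuPath. Validate the antibodies on tunicamycin-treated tissue, and keep the mouse as your replicate.

Even 100 islets should yield thousands of beta cells, enough for spliced and total Xbp1, Hspa5, Ddit3 and Dnajb9. Sort straight into lysis buffer on the day of isolation, alternating diet groups, because handling and culture both change stress signalling. Check that the diet doesn't shift cells out of your mCherry gate.

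Allow roughly $2,000 for animals and diet, $2,000 for histology and $1,500 for sorting and qPCR. If the antibodies disappoint, switch to RNAscope for Hspa5 and Ddit3. The import becomes worthwhile if you need to sort live stressed cells for functional work.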